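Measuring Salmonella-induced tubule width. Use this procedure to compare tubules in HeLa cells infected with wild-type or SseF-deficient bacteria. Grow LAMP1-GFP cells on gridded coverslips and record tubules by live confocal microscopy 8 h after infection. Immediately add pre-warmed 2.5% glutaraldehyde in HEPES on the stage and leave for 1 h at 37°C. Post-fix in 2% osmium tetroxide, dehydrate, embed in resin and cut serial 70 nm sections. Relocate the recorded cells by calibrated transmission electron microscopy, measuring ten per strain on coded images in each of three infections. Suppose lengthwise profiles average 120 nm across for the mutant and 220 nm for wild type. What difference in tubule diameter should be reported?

I picture a tubule extending and retracting along microtubules in a warm cell until the fixative arrives. It experiences no cooling or transfer, and concentrated glutaraldehyde starts cross-linking its proteins within seconds. Could it break into vesicles first? Thin endosomal tubules can do that, particularly in formaldehyde, but warm glutaraldehyde generally preserves them well. To create this difference, breakage would have to be widespread and favour one strain. It would leave rows of round profiles, which I would recognise against the live recording, whereas these measurements come from lengthwise profiles.

Next the tubule is osmicated, dehydrated and sliced. It may shrink somewhat, and a glancing section can understate its width. However, both strains receive the same processing, and serial 70 nm sections let me find the widest profile. Any remaining bias is probably a few tens of nanometres at most, too little to explain a nearly twofold gap.

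I would report that wild-type tubules are about 100 nm wider, at 220 versus 120 nm, or roughly 1.8 times the mutant diameter. I would describe these as diameters in fixed, embedded cells at 8 h, with uncertainty calculated across the three infections.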